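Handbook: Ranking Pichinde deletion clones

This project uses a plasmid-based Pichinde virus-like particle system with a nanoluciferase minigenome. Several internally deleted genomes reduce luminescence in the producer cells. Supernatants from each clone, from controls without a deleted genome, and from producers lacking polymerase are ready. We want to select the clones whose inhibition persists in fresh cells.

A quick screen on recipients loaded with nucleoprotein and polymerase could reject good clones. In the related Tacaribe system, these helpers largely conceal inhibition, probably by relieving competition for replication machinery. Whether Pichinde behaves alike needs checking.

1. Divide each supernatant between plasmid-free and helper-transfected recipients, so that both receive identical material.
2. Check the plasmid-free control wells. Their signal must stand well above the no-polymerase background and decline with supernatant dilution, or they cannot report a loss.
3. If they pass, rank clones on the plasmid-free recipients, where replication proteins remain scarce. Score each as its signal divided by the signal without a deleted genome.
4. Score the helper wells against their own control. A low score that returns toward one with helpers indicates masking.
5. If helpers are essential for any signal, adjust them for well area, titrate, and recheck dilution, because a saturated readout gives false negatives.
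6. Quantify both RNAs in the particles, since poorer delivery alone can lower a score. Claim continued competition only after comparing matched minigenome inputs.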